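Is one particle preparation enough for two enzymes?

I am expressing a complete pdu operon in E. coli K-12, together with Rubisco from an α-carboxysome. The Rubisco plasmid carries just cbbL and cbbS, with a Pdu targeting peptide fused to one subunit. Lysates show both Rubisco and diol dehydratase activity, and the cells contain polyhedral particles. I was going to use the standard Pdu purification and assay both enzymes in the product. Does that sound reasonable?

Your Rubisco plasmid encodes no carboxysome shell proteins or CsoS2 scaffold, so these cells cannot assemble carboxysomes. The single Pdu purification is the right choice.

Two preparations become necessary when cells build both α-carboxysomes and Pdu compartments. Each type's procedure can then miss the other population, so you would divide the culture and run both. Here you have two enzymes directed to one kind of compartment, and a carboxysome preparation would have no carboxysomes to find.

Lyse with B-PER II and lysozyme in the usual high-salt propanediol buffer. Spin out debris at 12,000 × g for 10 minutes, and bring down the compartments at 20,000 × g for 20 minutes. Wash, resuspend and clear them, then measure both activities and confirm intact shells by electron microscopy.

Keep the ordinary controls for a targeted cargo. Untagged Rubisco will reveal nonspecific carry-over, and tagged Rubisco expressed without shells will reveal aggregates that pellet by themselves. If the particles lack Rubisco, check the supernatant and debris to see where it went.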